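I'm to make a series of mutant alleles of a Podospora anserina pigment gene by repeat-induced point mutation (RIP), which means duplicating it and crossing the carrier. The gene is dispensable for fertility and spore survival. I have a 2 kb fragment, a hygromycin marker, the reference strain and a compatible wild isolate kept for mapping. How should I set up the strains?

The obvious worry is that mutants won't survive the cross, but the gene is dispensable there.

What I can't take for granted is that a stock labelled wild type can do everything its species does. A fault irrelevant to its usual use can go unnoticed until someone mistakes it for a result. I'm reminded of the worm transgene meant to activate egg-laying neurons, which in two copies sometimes disrupts their development. Nobody knows why, but a tested mutation could get the blame.

If my host lacks RIP, I'll recover unchanged sequences and wrongly call the gene a poor target. I don't know that either strain does. Still, Neurospora crassa's mapping isolate Mauriceville is largely deficient, with about 5 mutations per cycle against about 135 in proficient strains, and a proficient mate doesn't rescue it.

I won't expect those numbers in Podospora, where RIP is weaker, but I won't rely on the mate either. I'll check each parent's counterpart of the RIP gene rid, then sequence repeats from pilot progeny, scoring new C-to-T changes separately by parent. The duplication will go into a strain whose own repeats demonstrably mutate.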